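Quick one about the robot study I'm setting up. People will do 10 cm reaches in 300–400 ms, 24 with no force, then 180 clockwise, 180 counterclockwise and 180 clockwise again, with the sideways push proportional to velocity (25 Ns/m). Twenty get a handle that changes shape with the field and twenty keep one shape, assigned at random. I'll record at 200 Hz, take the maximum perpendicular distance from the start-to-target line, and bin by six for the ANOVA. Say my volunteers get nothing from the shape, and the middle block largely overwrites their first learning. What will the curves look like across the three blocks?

I'll start with the size of the push. A 10 cm reach in about 350 ms peaks at roughly 0.5 m/s, giving around 13 N sideways, enough to bend an unprepared reach by a few centimetres.

Could maximum deviation misrepresent that? It ignores path shape, and it can shrink through arm stiffening as well as prediction. But these fast reaches produce one dominant sideways bow at each switch, and later corrections would have to exceed that bow to distort the pattern. That is unlikely, and both groups are scored alike. Binning by six will soften the initial peaks, but adaptation takes tens of reaches, so they will remain obvious.

I also have to consider carryover. At each reversal, people are still compensating for the previous field, so their own push adds to the robot's. Overwriting therefore won't simply return them to a naive starting point.

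I expect the two groups' curves to overlap throughout. After four baseline bins near zero, error jumps in the first clockwise block, falls steeply, and levels off slightly above baseline over its 30 bins. The counterclockwise block opens with a larger error in the opposite direction and decays again. The final clockwise block opens with another large error, probably exceeding the first block's and resembling the second's in size, then is relearned with little or no advantage. Signed deviations will alternate around zero, while absolute distances will give three decaying peaks. The ANOVA should show strong bin and block effects, with no reliable group effect or interaction with group.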